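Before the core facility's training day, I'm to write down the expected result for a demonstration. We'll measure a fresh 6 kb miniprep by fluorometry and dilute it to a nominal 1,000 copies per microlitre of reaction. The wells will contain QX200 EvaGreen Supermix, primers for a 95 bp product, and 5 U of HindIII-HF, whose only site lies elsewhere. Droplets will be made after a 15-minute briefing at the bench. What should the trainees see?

My arithmetic assumes that the sample changes form before it is measured, and that it does so in surroundings never designed for that change. Adding a reagent only makes a conversion possible. If the conversion lags, and the original form is harder to detect, the instrument reports less material than is really there.

Here the original form is supercoiled plasmid, and the briefing is its only chance to become linear before partitioning. Supercoils can amplify poorly, so I'd anticipate rain between the clusters and probably fewer than 1,000 copies per microlitre. I can't put a size on the shortfall. The trainees would most likely blame their pipetting or the fluorometer.

And I do expect the conversion to lag. HindIII-HF in this supermix leaves plasmid mostly supercoiled after 15 minutes at room temperature. It cuts at 37 °C, while ScaI-HF manages on the bench. Those are particular observations, thinly documented and without a known mechanism, so I want to see our own reagents behave.

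I'll rehearse with 22 µL reactions holding 1× supermix, 5.5 U of HindIII-HF and about 140 ng of plasmid, one at room temperature and one at 37 °C, each for 15 minutes. The gel also gets untouched miniprep and an ordinary buffer digest. Successful cutting should replace the fast band with one at 6 kb. Provided that the warm tube shows this, and warmed blanks stay clean, our plate will spend the briefing at 37 °C.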